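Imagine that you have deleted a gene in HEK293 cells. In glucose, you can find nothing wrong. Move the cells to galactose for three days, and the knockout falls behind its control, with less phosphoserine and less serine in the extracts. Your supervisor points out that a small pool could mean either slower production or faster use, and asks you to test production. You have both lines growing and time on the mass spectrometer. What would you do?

You would reach for labeled glucose, odd as that sounds. Glutamine is already in the dish, but even days of it put little label into 3-phosphoglycerate, where this pathway begins. Galactose only trickles into glycolysis, although short galactose pulses have not been directly compared.

Won't glucose cure the cells? Given long enough, it may. But think about the two clocks. The defect developed over days, and labeling the precursor takes minutes.

So grow your cells on ordinary galactose for 72 hours. Do not wash them or refresh the medium. Add a small volume of concentrated [U-¹³C₆]glucose, at the lowest dose your pilot shows to work, and stop triplicate wells at 10 and at 30 minutes.

For each metabolite, correct for natural abundance and take M+3 over the sum of M+0 to M+3. Look at 3-phosphoglycerate first. If it is well labeled in both lines alike, weaker phosphoserine and serine labeling places the block downstream.

Remember that you have measured where fresh glucose goes, not the usual carbon source. The evidence for this approach is limited, so see whether unpulsed pools tell the same story.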